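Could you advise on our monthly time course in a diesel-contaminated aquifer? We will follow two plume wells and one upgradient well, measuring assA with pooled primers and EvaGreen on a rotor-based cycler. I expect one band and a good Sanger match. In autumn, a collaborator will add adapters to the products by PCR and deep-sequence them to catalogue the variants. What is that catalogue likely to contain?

Be prepared for most clusters to be unconfirmable as assA, with many matching unrelated genes. That can happen despite your band and Sanger match. On a rotor, as on a plate, the dye counts any double-stranded product.

The catalogue alone won't tell you whether your counts are inflated, since a few large assA clusters could contain most of the molecules. I would proceed as follows.

1. Freeze original product from a peak plume sample and the upgradient well. The latter is a baseline and may contain real assA.
2. Search the clusters against a general database as DNA and protein, and read the annotations.
3. Total the reads that are target, clearly unrelated and unmatched.
4. Since the adapter PCR can shift proportions, confirm by cloning the frozen products directly and sequencing about 20 clones from each.

If target dominates and there are no extra bands, keep your time course. If many clones are unrelated, try new primers and recheck specificity and coverage. Until target is shown to dominate, label the series "apparent copies, possibly inflated" and don't present it as a minimum.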